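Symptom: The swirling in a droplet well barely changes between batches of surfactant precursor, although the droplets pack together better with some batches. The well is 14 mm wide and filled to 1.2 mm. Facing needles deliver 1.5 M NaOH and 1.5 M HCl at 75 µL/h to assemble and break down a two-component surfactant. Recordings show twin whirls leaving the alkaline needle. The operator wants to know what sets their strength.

Likely cause: Feeds this concentrated differ in density by about 40 kg/m³. With depth h, width L and viscosity μ, buoyancy gives about Δρgh³/(48μL), or 1 mm/s before dilution. Pumping contributes only about 1 µm/s. Whirls can therefore form with no surfactant, and their direction does not establish Marangoni flow.

Check: Leave both feeds running at the usual rate and depth, and prepare wells lacking each precursor in turn. For every well, average particle image velocimetry over two minutes and score droplet packing separately. Also exchange the needles to confirm that the pattern follows the solutions. Water feeds alone cannot settle the matter, as they remove both reaction and density contrast.

Interpretation: Whirls that survive both omissions do not require the surfactant, although a drop in speed suggests it contributes. Packing that disappears does require it.

Confirmation: Heat, salt and emulsifier could also drive the surviving flow. Bring the feeds and bath to one density with an additive of low surface activity, and attribute the whirls to buoyancy only if they weaken.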